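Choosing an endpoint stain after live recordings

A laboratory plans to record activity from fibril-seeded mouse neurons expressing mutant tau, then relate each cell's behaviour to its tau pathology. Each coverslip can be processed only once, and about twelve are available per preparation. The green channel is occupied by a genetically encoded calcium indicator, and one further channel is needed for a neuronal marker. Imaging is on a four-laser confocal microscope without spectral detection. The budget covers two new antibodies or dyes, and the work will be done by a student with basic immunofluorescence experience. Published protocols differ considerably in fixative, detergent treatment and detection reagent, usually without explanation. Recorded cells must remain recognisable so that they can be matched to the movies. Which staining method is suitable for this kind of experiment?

I would use paraformaldehyde fixation without detergent, followed by immunofluorescence for phosphorylated tau (AT8). This preserves cell shape and usually enough indicator fluorescence for matching. It also retains diffuse and punctate tau that extraction can remove, making affected neurons look negative. Buy AT8 and chicken anti-MAP2, assuming secondaries are in stock.

- Record on gridded coverslips and take an overview image of each field.
- Fix immediately in 4% paraformaldehyde with 4% sucrose for 15 minutes.
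- Permeabilise in 0.1% Triton X-100 for 10 minutes, then block in 3% BSA for an hour.
- Incubate overnight at 4 °C with AT8 (about 1:500) and MAP2 (about 1:2,000).
- Apply secondaries at 1:500 for an hour, using far-red for tau and red for MAP2, and add DAPI.

Seeding can cause this early staining in P301S transgenic neurons, but it may not in yours, so pilot on two seeded and two unseeded mutant-tau coverslips, plus one without primaries. If AT8 separates them, score cells blind as inclusion-bearing, early pathology (soma or neurites above the unseeded baseline) or apparently unaffected.

If AT8 is high regardless of seeding, as can happen with viral overexpression, score inclusions only and include 1% Triton in the fixative to extract soluble tau. Cold methanol also removes much of it, but both treatments can cost you indicator signal and morphology, so check that cells can still be matched. With any stain, check that negative neighbours behave like unseeded neurons.

MC1 is the better antibody if misfolding matters more than phosphorylation, although it can also label unaggregated tau. Amyloid dyes report fibrils more directly, but thioflavin S and pFTAA overlap your green channel, and they can label the added seeds.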